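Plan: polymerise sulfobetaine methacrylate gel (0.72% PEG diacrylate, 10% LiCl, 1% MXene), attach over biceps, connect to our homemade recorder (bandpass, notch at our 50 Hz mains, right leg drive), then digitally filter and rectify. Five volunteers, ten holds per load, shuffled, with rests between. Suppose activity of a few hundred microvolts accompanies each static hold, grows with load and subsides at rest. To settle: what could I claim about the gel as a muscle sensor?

The obvious reading is that the gel works as a surface electromyography electrode. A few hundred microvolts is the right size for biceps activity, and the amplitude should grow with load as more motor units are recruited and fire faster.

What could undo this is an artefact that also follows load. A soft, salty gel can produce voltage shifts when it deforms or slides on skin. However, those shifts are slow and occur mainly as the weight is lifted or lowered. These holds are static, and a normal EMG bandpass removes most drift and tremor-related movement, so deformation is a poor explanation for sustained activity of this size. Mains pickup could vary with skin contact, but the right leg drive and 50 Hz notch both suppress it, and the remainder would have to scale with load and vanish at rest in five people. Shuffling and rests keep fatigue, sweat and gel drying from tracking load.

The obvious reading holds. I could claim that the gel, used as a skin electrode with our recorder, detects biceps surface EMG, distinguishes contraction from rest and gives an amplitude that increases with static load over the range tested in five volunteers. I will show representative traces and plot mean rectified amplitude against load for each person, with the resting baseline and the spread across the ten holds.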